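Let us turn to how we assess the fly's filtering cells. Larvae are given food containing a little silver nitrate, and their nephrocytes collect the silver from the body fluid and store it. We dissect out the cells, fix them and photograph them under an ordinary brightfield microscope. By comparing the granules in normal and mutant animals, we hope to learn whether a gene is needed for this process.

Before you take that photograph, shine UV on the cells. Your instinct may be to protect silver from light, but unexposed granules can be just yellowish, and normal cells then resemble defective ones. Around ten seconds from a mercury lamp, through the DAPI filter, leaves the granules permanently brown. That time is only a starting point, so confirm on a spare control that the darkening has finished. Then focus in brightfield, give every sample the identical dose, even if it looks empty, and take your picture. Otherwise, differences in lighting history can pass for biology.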